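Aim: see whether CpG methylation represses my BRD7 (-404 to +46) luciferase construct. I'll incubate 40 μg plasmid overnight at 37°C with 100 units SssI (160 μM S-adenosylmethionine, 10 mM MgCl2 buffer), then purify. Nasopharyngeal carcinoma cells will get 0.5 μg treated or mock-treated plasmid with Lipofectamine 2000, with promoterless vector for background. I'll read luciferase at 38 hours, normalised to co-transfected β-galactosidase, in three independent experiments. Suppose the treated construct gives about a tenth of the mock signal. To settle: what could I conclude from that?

Could incomplete methylation mislead me? S-adenosylmethionine decays during an overnight incubation, and magnesium makes SssI less processive, so some CpGs might be missed. However, 2.5 units per μg for several productive hours should methylate extensively. Any missed sites would also tend to preserve expression, bringing the treated signal closer to mock. That would matter if I saw little repression, but it cannot create a tenfold drop. At most, some of the remaining 10% comes from undermethylated plasmid.

Mock treatment accounts for incubation and purification, β-galactosidase corrects for transfection efficiency, and the promoterless vector shows how close the residual signal is to background. A tenfold difference reproduced across three experiments is well beyond ordinary transfection scatter. SssI acts on CpGs throughout the plasmid, so the result describes methylation of the construct as a whole, which is what I set out to test.

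I could conclude that CpG methylation strongly represses my BRD7 (-404 to +46) reporter construct in these cells, reducing activity by about 90% at 38 hours.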